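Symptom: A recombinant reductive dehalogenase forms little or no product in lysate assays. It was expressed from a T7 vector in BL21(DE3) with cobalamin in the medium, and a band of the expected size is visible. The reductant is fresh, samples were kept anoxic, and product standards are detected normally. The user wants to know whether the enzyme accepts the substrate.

Recording "not a substrate" could blame the enzyme for a weak expression system. A band does not show that cobalamin and both [4Fe-4S] clusters are present.

Remedy: Try a strain engineered for iron-sulfur assembly if you have one. Otherwise, move the gene under trc into DH5α, where activity can be many times higher. Cotransform btuCEDFB on high-copy pRSFDuet, which can help even without T7 polymerase. Omitting it leaves useful activity, but expect about half as much.

Add 1 µM hydroxocobalamin to aerobic, rich-medium cultures at OD600 0.4–0.6. When they reach 0.8–1.0, chill and purge with nitrogen. Supplement with iron and cysteine, induce overnight (1 mM IPTG, 15 °C), and harvest anoxically.

Verification: This remedy has limited supporting evidence. Using a known enzyme, titanium(III) citrate and methyl viologen, compare product per amount of cells between hosts with matching plasmids, and between helper and empty vector. If your candidate remains inactive, purify it and measure cobalt per enzyme. A molar ratio far below one leaves the negative inconclusive.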